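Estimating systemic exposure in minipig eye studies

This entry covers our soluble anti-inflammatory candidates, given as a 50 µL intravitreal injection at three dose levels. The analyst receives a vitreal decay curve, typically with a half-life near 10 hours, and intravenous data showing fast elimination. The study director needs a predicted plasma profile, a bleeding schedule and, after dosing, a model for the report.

The customary model empties the vitreous straight into plasma. However, vitreal decay records only departure, so that model can predict a peak much too early and about twice too high.

1. Lock the vitreal rate k1, the systemic rates and the central volume at their measured values. This stops them from compensating for a missing delay.

2. Build a second model with a transit amount B, using dB/dt = k1·A − k2·B. Here A starts as the total injected dose, and k2·B feeds plasma. This represents drug still on its way.

3. Run both models, spanning k1/3 to 3·k1 for k2, because neither existing dataset determines it.

4. Collect blood at 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 30, 48 and 60 hours. Some compounds peak early, while others take one to three vitreal half-lives.

5. Verify dose proportionality before fitting one k2 to all plasma profiles, since sharing it assumes linear kinetics.

6. Test both models against the observed rise, peak and tail for every candidate, because experience elsewhere is mixed. Total area cannot separate them, as both give dose/clearance.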